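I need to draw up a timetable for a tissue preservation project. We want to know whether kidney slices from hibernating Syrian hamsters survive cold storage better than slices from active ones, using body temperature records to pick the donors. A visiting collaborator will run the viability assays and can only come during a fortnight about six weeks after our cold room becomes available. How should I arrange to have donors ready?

Cold and short days alone take about three months, so I'd miss the visit. Almost all hamsters start in about one month if three weeks at 5 °C with 8 hours of light are followed, in those same conditions, by 10, 5 and then 3 g of food daily. Shortage is the likely trigger. If underfeeding would confound slice survival, I'll feed normally and reschedule. Otherwise, I'll pilot the whole sequence in 115–135 g animals beside fed controls, set warming and refeeding rules first, and choose donors that both enter torpor and keep rewarming.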